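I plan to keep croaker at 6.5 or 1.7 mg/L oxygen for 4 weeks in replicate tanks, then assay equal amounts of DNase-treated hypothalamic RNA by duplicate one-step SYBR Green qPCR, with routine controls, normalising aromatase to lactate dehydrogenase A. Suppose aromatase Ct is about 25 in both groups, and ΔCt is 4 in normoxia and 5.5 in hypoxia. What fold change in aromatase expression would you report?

The usual calculation gives a ΔΔCt of 1.5 and a ratio of 2 to the power −1.5, or 0.35, which looks like a nearly threefold fall. That method was built for samples in which the treatment leaves the reference transcript alone. Lactate dehydrogenase A can serve in some such settings, but it is a classic target of hypoxia-inducible factor, and raising it is part of how fish tissues support anaerobic glycolysis. Four weeks at 1.7 mg/L oxygen is a condition in which you cannot assume it is stable.

Your numbers show which transcript moved. With aromatase at Ct 25 in both groups, the reference must be at about 21 in normoxia and 19.5 in hypoxia. For equal RNA input, that is roughly 2.8 times as much lactate dehydrogenase A, assuming near-perfect efficiency, and it accounts for the entire change in ΔCt. Melt curves, no-template wells and no-reverse-transcriptase controls would all look normal.

Could the reference instead be correcting a real difference in input or reverse transcription? The hypoxic samples would need to deliver nearly three times as much amplifiable RNA, consistently across tanks, while aromatase fell by just enough to cancel it. With measured, equal inputs processed alike, that is much less likely than induction of a known hypoxia-responsive gene.

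I would report no apparent change in aromatase mRNA, about 1.0-fold per unit of total RNA, alongside a roughly 2.8-fold rise in lactate dehydrogenase A. The 0.35 figure should not be presented as aromatase suppression. For a final normalised estimate, rerun the RNA with two or three non-glycolytic references, such as 18S rRNA, EF1α or a ribosomal protein transcript, after checking that their Ct values hold steady across oxygen treatments. Avoid GAPDH, which can respond to hypoxia in the same way.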